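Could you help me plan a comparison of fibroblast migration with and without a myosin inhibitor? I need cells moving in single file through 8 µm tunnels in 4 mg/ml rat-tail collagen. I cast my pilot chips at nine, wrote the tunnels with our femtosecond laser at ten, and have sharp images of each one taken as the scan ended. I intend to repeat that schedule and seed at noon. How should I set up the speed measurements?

Your collagen is only an hour old when you write it. The laser opens each tunnel with a bubble, and freshly set gel tends to close again as the gas disappears. Your images probably show bubbles, so stalled cells could reflect missing tunnels in either treatment group.

Cast a day earlier, on surfaces treated with aminosilane and then glutaraldehyde, and keep the set gel hydrated for about 24 hours before writing. That interval rests on limited qualitative evidence, so verify your own chips. Recalibrate the dose in day-old gel at each working depth. After writing, let the bubbles clear, which can take two hours, then measure the lumens by confocal reflectance and perfuse roughly 0.5 µm fluorescent beads. Do this before seeding, because cells block the beads.

Tune the width from 8 µm for your fibroblasts, since narrower tunnels hinder entry and 12 µm ones admit several cells together. Then randomly assign verified chips to inhibitor or vehicle, track cells along the tunnels, and compare speeds across independent casts.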